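The NMR signal from solid cocoa butter fades within tens of microseconds. Analysts often divide it among crystal types, allowing each one curve, and can thereby detect a type that isn't present. Its curve probably soaks up signal that another was too inflexible to match. Any fitted component can end up measuring its neighbour's shortcomings.

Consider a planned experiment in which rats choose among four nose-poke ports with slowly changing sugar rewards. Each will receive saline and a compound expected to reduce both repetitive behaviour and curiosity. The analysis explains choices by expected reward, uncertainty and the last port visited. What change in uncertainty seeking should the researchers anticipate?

The inflexible component here is repetition, which is permitted to last one visit. Anything longer must be credited to a neighbour, and uncertainty seeking is well placed, because recently visited ports are also the best known. Persistent rats would look incurious. By easing persistence, the compound could seem to spare curiosity while actually reducing it. That is a suspicion carried over from human tasks, and regressing the rats' choices on several earlier choices and rewards should show whether longer habits exist.

If they do, a last-visit bonus is an inadequate control. Give each port a running average of whether it was chosen, with older visits fading at a fitted rate. Let the compound alter both that rate and the average's influence, alongside exploration and choice noise. Also try replacing calculated uncertainty with the number of different ports sampled since a port's last visit. This can fit at least as well in people, and cross-validation can test it in rats.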